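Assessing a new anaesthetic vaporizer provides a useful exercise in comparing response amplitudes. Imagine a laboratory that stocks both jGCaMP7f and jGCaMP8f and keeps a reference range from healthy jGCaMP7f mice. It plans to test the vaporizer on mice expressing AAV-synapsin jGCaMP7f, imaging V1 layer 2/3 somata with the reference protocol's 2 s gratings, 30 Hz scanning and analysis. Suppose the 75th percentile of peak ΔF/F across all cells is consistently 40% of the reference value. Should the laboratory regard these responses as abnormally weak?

A hasty reading would dismiss the shortfall as a sensor effect and pass recordings that really are weak. The figure invites this mistake, because in lightly anaesthetized mouse V1 at 30 Hz, jGCaMP8f gives roughly 0.4 times the grating peak of jGCaMP7f, despite its larger single-spike response. That difference matters when a benchmark made with one indicator is applied to another.

Here, both the test mice and the reference mice express jGCaMP7f. They also share their stimulus, frame rate and analysis. Whatever the sensor and the sampling contribute to the peaks, they contribute to both groups, so the existing reference range applies directly.

The ordinary procedure is therefore correct. Take each cell's peak ΔF/F at its preferred grating, calculate the 75th percentile across all cells for each mouse, and compare those values with the reference range without rescaling. At a consistent 40% of the reference value, the laboratory should record the responses as abnormally weak and withhold the new vaporizer from routine use.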